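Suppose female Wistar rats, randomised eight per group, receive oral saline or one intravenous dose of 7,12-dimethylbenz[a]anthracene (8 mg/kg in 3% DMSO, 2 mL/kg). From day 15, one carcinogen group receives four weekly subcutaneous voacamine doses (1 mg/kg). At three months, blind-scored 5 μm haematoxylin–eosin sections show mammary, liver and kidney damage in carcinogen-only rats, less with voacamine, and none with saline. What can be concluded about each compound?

Dimethylbenz[a]anthracene is metabolised to reactive intermediates that damage DNA and cause oxidative injury, and its poor water solubility explains the DMSO. The saline controls received no solvent, so could DMSO account for the lesions? The dose is 0.06 mL/kg, roughly 66 mg/kg, given once and well diluted, whereas organ injury generally requires grams per kilogram. It would not plausibly leave damage three months later, and both carcinogen groups received it anyway. The mammary, liver and kidney damage can therefore be attributed to the carcinogen. Given randomisation and blind scoring, the milder lesions indicate that voacamine, started two weeks after exposure, partly reduced that damage in all three tissues.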